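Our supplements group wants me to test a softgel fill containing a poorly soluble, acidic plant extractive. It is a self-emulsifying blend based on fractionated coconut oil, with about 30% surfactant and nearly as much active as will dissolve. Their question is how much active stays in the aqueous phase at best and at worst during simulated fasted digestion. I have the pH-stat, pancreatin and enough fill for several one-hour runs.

A quick endpoint result could overstate the worst case badly. This is a heavily loaded medium-chain fill, so the active may fall into dense oil and precipitate as digestion starts, then largely reappear before the hour ends. I could also misplace the best case by assuming that undigested oil withholds the active, when fine droplets actually count as aqueous.

My working choices are the last moment before pancreatin for the best case and about 5 minutes after it for the worst. The pattern is known from just one acidic drug and its salts, so I will spend one run checking it at full loading and normal enzyme activity. That run gets samples during dispersion and at 2, 5, 10, 15, 30 and 60 minutes.

Every digest aliquot goes straight into lipase inhibitor. I will centrifuge them all alike, avoid the oil overlying the pellet, and report 100 × supernatant concentration / uncentrifuged concentration, allowing for added enzyme and titrant. The remaining runs will use whichever times gave the extremes.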